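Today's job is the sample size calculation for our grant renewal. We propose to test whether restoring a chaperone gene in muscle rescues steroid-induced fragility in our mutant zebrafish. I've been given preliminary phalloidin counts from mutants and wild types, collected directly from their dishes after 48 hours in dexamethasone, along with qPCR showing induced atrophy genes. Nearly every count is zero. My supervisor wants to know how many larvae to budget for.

If I use these counts, I'll get an enormous sample size for an assay that may have no damage to rescue. The drug evidently acted, but undisturbed larvae are so inactive that weak fibers may never be pulled off their attachments. More animals won't supply that strain.

I need new preliminary counts first. At the end of dosing, I'll let both genotypes swim unanesthetized for an hour at 39 °C, then anesthetize, fix, stain, and score them under coded labels. Vehicle groups and siblings left at 28.5 °C will run alongside. That hour is only a lightly tested starting point, so I'll adjust it until treated wild types are mildly affected and vehicle controls are almost untouched. I also need to see that mutants swim as much as wild types.

If a genotype gap appears, I'll base the calculation on the proportions with 0, 1–6, and 7 or more detachments, powering for partial rescue. My floor is 20 larvae per group across three experiments. The proposal will define rescue as reduced detachment under heat challenge.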